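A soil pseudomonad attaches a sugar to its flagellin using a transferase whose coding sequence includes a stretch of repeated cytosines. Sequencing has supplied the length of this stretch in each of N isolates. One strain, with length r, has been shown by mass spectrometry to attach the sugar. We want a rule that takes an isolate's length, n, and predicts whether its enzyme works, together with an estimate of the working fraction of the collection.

Replication slippage changes the stretch by d = n − r bases. Because ribosomes read triplets, three cases follow.

When d = 0 and the gene otherwise matches, the protein is the proven one, so we predict ON.

When d is not divisible by three, downstream codons are scrambled. We predict OFF unless the shift falls late enough to spare the functional protein.

When d = 3k for a nonzero integer k, downstream codons survive, but the protein's length changes by k residues. Calling this ON requires the further premise that the enzyme tolerates the change. That premise can fail for a single added residue, although this is known from only one enzyme. The case is therefore unresolved.

With A isolates ON and U unresolved, anywhere from none to all of U may work. The predicted fraction thus lies between A/N and (A + U)/N. A rule based on frame alone silently reports the upper limit.

Only measurement closes the interval. For each unresolved length, examine flagellin from several independent, resequenced cultures against active and frameshifted controls. Assign ON for consistent modification and OFF for consistently unmodified flagellin.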